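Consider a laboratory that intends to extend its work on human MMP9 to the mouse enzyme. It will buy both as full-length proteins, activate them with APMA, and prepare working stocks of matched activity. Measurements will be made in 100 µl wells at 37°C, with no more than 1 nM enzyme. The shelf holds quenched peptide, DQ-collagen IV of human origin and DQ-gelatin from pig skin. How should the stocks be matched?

Matching by activity assumes that the test reaction is open to both proteins. For counterparts from different species, that assumption has to be checked one pairing at a time. When it is false, the nonresponding stock appears to contain no working enzyme, and any adjustment calculated from it is meaningless.

In this case the doubtful pairing is mouse MMP9 with human collagen IV. Over three hours at 1 nM, the human enzyme gives a usable rise in fluorescence, whereas the mouse trace is expected to follow the blank. A worker who chose this substrate would underrate the mouse stock, and might return it to the supplier. The mouse result rests on scant evidence, its cause is unknown, and it says nothing about higher concentrations or living tissue.

The two enzymes must therefore not be assumed equivalent on human DQ-collagen IV, and should be matched on peptide or gelatin. With 20 µM sensitive quenched peptide, begin near 0.06 nM human and 0.15 nM mouse enzyme, treating these as starting values and not as an activity ratio. Prepare twofold dilutions and retain those in which the initial rate halves with the enzyme. Subtract the blank slope, divide by concentration, and dilute the stocks to equal rates. Record the substrate on each tube, since stocks matched on peptide should still be expected to differ on the collagen.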